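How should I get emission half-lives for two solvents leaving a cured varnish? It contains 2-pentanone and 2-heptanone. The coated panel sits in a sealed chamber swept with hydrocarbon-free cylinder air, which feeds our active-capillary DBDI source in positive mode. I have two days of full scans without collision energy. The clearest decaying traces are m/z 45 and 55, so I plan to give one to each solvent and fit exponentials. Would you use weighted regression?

Fix the ion assignments before choosing weights, because those traces probably do not represent one solvent each.

When a closed inlet receives only ppm of water, the main reagent can be m/z 29, probably N₂H⁺. Ketones are then still protonated, with NO⁺ adducts playing little part. The energy released is PA(ketone) − PA(N₂), where PA is proton affinity, or about (810 to 840) − 494 kJ/mol. That is enough to break up nearly all the MH⁺, so your full scans would resemble collision-induced spectra. Both solvents give 45, and 2-heptanone also gives 55. A half-life fitted to 45 would blend two decays.

1. Acquire a blank down to m/z 10. Finding 29 with 30 and 32 points to dry chemistry. Finding 37 with 55 points to humid chemistry, in which case your 55 trace may include a water cluster.
2. Run each solvent alone in dry air, once the reagent ions are stable, to see how much they overlap.
3. Add air bubbled through pure water downstream of the chamber, so the varnish's environment stays the same. Make this about three quarters of the inlet flow, wait at least eight minutes, and keep humidity and source settings fixed.
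4. Select 87 and 115 and fragment them in argon, starting near 20 V. Agreement with the dry spectra, with little of the radical cation at 58, supports this explanation. That check matters because the mechanism is inferred from limited work on one instrument.
5. Calibrate 87 for 2-pentanone and 115 for 2-heptanone at that humidity, watching their hydrates at 105 and 133. Do not reuse dry response factors.
6. Repeat with a fresh panel, subtract blanks and correct for dilution. Provided the chamber flushes quickly relative to the decay, fit C(t) = C₀ exp(−kt) for each solvent and calculate the half-life as ln 2/k.

You can then inspect the residuals to decide whether weighting is needed and whether one exponential is adequate.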